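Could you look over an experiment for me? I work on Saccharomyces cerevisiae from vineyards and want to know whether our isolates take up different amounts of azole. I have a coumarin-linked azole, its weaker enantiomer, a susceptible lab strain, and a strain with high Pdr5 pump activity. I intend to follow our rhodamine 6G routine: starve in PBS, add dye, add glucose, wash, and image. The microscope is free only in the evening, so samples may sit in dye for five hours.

A coumarin azole can fail to label yeast under conditions that load rhodamine well. In Candida albicans, even susceptible cells can remain dark in PBS, and glucose does not rescue them. The contrast with high-efflux cells appears in rich medium, probably because visible accumulation needs growth. The evidence is slim and may not extend to your species, so begin by checking it.

1. Test both reference strains in PBS, PBS plus 2% glucose, and YPAD, using 1 µM probe for two hours. You want a bright susceptible strain and a dim Pdr5 strain. If no medium gives that, hold off on the isolates.
2. Assuming YPAD works, dilute overnight cultures 1:50 into it, shake for two hours at 30 °C, and pipette the probe into the growing cultures. Save PBS for the last washes and the slide.
3. Find the lowest concentration that plainly stains the susceptible strain. Higher doses stain sooner but can saturate.
4. Drop the five-hour wait. Your dye is also a drug, and long contact can increase its uptake, probably by making membranes leaky. Sample both enantiomers every half hour, pick a time before their signals split, and schedule dosing backward from your microscope slot. For localization beyond two hours, use the weaker one.
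5. In every image, subtract mean background from mean cell brightness, then average over independent experiments.
6. Include the susceptible strain each evening. If it is dark, that session says nothing about the isolates. Endoplasmic reticulum staining is typical in C. albicans, but pattern and brightness vary by species, so compare only among your Saccharomyces strains.
7. Keep your rhodamine routine as a separate efflux test, watching signal fall after glucose addition. Measure minimum inhibitory concentrations as well, since brightness is no reliable guide to susceptibility.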